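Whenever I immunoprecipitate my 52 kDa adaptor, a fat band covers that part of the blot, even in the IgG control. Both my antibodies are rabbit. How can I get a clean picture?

That band is almost certainly the heavy chain of your IP antibody, which runs at about 50 kDa and is recognised by your anti-rabbit secondary. Switch to a conformation-specific secondary such as TrueBlot or VeriBlot, starting around 1:1,000. Reduce and boil samples thoroughly in fresh 50 to 100 mM DTT, because incompletely denatured IgG still gets detected. A light-chain-specific anti-rabbit secondary is a good alternative.

Run input beside the IP and IgG control. The control should now be clear at 52 kDa, and a strip probed with secondary alone will reveal any residual heavy chain signal.

If it persists, crosslink the antibody to the beads with DMP or BS3 and elute with 0.1 M glycine at pH 2.5, neutralising immediately, or conjugate your blotting primary directly to HRP.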